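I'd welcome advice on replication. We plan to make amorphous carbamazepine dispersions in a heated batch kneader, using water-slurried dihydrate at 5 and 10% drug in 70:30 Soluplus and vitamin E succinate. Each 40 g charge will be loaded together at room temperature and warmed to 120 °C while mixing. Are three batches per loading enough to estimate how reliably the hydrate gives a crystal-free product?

Before counting batches, look at the shared warm-up. It lets one ingredient transform on its own schedule, whether or not the other is ready. A state that lasts only briefly can then be missed in every batch, and replication won't expose an error that all the replicates share.

The dihydrate probably loses its order along with its water, at 40–80 °C, and it crystallizes again around 85–90 °C. In an extruder, preblended polymer is still too viscous to take it up in time. I suspect the same in your kneader, so you could get a very consistent underestimate of what the hydrate can do.

Settle the order of addition first, by trying the hydrate in a carrier that you have already melted and cooled. Knead the polymer and plasticizer alone at 140 °C, then bring the measured melt temperature down to about 60 °C, watching the torque. Add fully hydrated drug with the rotors running, so that it meets strong mixing at once.

Your kneader may not match an extruder's 90° kneading block, so compare this pilot by polarized light with an all-in-one charge and with anhydrous drug added late. If timing is the problem, the late-added hydrate should have the fewest crystals. In that case, start with three batches per loading made that way.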